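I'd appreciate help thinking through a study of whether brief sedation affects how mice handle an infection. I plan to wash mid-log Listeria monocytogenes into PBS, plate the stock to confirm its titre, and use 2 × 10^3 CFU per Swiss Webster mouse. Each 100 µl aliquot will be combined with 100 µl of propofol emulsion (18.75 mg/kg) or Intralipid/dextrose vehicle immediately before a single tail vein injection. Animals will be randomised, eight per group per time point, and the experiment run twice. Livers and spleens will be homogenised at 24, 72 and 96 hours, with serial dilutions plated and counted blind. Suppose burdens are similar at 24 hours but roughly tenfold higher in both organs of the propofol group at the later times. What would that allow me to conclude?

Let's begin in the syringe, where the bacteria meet concentrated propofol after we have titred the stock. Could the groups receive different live doses? Contact is brief, most propofol sits in the oil droplets, and the emulsion is a poor antibacterial. Any killing, including by a preservative, would lower the propofol group's dose, which is the wrong direction. Growth cannot supply a tenfold advantage in minutes when doubling takes roughly 40 minutes at best. Similar burdens at 24 hours also argue against unequal inocula.

Next we might suspect the lipid, which can affect the macrophages that clear Listeria. But our controls receive lipid vehicle too, so that does not readily explain the gap.

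Finally, we should separate the drug from the sedated state. Only one agent is tested, so we cannot tell whether sedation itself or another action of propofol is responsible.

We can therefore conclude that a single sedating dose of propofol, given at infection, impairs subsequent control of Listeria in these mice, raising liver and spleen burdens about tenfold at 72 and 96 hours. The timing suggests that initial seeding is similar and later containment is poorer. It does not identify the immune mechanism, and extending the claim to sedation generally would require an unrelated sedative.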